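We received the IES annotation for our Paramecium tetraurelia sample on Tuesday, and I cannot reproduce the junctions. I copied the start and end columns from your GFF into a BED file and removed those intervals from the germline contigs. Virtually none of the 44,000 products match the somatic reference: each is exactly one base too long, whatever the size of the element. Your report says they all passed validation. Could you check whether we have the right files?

Your files are almost certainly right, and the extra base comes from the conversion to BED. GFF counts from 1 and includes the end position, whereas BED counts from 0 and excludes it. Copying the columns unchanged therefore leaves the first base of every IES behind, whatever its length.

Subtract 1 from each start and leave the end alone. For example, a 28 bp IES at 101 to 128 in the GFF becomes 100 to 128 in BED. With your filename substituted, this does the conversion:

`awk 'BEGIN{FS=OFS="\t"} !/^#/ && NF==9 {print $1,$4-1,$5}' ies.gff > ies.bed`

If the GFF contains other feature types, select the IES rows first. Then repeat the removal on the original germline contigs, working from the highest coordinate downward if your script edits them in place. Try a handful first: each product should match the somatic reference, with a single TA left at the junction.

It is also worth rechecking any that appeared to match before, since the same offset applied to them. If some still fail after the correction, send us their IDs, your command and the checksum of your germline FASTA so that we can compare it with the assembly used for annotation.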